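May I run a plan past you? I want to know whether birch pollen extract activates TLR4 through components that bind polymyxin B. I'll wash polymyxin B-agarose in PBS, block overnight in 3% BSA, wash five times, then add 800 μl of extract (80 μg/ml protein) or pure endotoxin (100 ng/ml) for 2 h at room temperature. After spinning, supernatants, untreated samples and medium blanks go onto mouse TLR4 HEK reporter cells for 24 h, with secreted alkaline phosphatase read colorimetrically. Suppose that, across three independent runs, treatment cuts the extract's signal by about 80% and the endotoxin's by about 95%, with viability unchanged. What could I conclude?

The main alternative to capture by polymyxin B is that the active material sticks to the agarose or its BSA coating. To overturn your reading, that would have to account for most of an 80% loss. Agarose is hydrophilic and binds little, and you have blocked it overnight, so this seems unlikely beside the strong affinity of polymyxin B for lipid A. Residual wash buffer could dilute the sample, but a drained pellet should contribute little to 800 μl. Blocked plain agarose would quantify both losses, though I would expect them to be small.

I also considered whether the extract activates the reporter through another receptor, since HEK cells have some endogenous routes to NF-κB. That could contribute to the remaining signal, and the matched TLR4-negative line would settle it. It is a less convincing explanation for the removable activity, which behaves like your known TLR4 agonist. Unchanged viability also argues against toxicity causing the drop.

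You could reasonably conclude that most of the extract's activity in this TLR4 assay depends on components that bind polymyxin B, with the 95% endotoxin reduction confirming that the resin worked. Endotoxin from pollen-associated bacteria is the likeliest candidate, although binding does not establish chemical identity. Report the 80% as a reduction in signal, since the response need not be linear with concentration. The remaining 20% could simply reflect incomplete capture, so it does not establish a second agonist.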